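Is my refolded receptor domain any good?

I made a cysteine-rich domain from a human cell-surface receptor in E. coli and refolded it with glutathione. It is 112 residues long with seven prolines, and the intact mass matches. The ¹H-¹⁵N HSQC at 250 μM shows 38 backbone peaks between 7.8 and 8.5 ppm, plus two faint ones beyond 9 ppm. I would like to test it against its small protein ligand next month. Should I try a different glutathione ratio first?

You have only 40 peaks where 112 − 7 − 1 predicts 104, and the two outside the central band are faint. An unfolded monomer would usually show many more, even with overlap. You may have folded protein in aggregates that tumble too slowly for the core to show, which intact mass would not reveal.

Leave the glutathione alone for now. Take some sample down to around 20 μM, collect overnight or longer, and examine the lowest useful contours. Then work up to around 10 mM CHAPS in that tube, maintaining pH and temperature. Follow the dispersed and overall counts, stopping once you get near 104. Widespread dispersion means it is probably folded, although it cannot certify the disulfides. Reconsider refolding if you instead get a nearly complete, sharp cluster. The recipe is not widely validated, and a sizing column offers a separate check.

For the ligand experiment, detergent could cause a false negative. Put the ¹⁵N label on the ligand, omit CHAPS, and add your unlabeled domain in slight excess. Look for lost intensity as well as shifts, and run a nonbinding domain in parallel.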